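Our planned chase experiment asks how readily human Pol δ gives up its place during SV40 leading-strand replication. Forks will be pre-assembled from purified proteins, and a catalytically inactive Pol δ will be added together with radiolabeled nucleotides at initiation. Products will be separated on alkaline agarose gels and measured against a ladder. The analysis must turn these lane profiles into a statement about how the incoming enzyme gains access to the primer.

Judge every chase against the time at which synthesis ends unaided. Obtain that reference from immobilized, washed complexes without competitor, and include an active Pol δ chase matched to the inactive one. Sample all conditions from early growth through the plateau. A late lane alone is misleading, because inactive enzyme prevents the further extension that free active enzyme provides in an unwashed tube.

1. Assemble 1.5 nM forks at 37°C with T-antigen, active Pol δ and ΔN-RFC at 30 nM each, and PCNA and RPA at 100 nM each.

2. Initiate with no competitor, 30 nM active enzyme, or an inactive series that includes 30 nM. The p125 D515V/D602A/D757A/E795A variant is suitable, as it lacks both polymerase and exonuclease activity.

3. Add inactive enzyme before assembly in a separate reaction. If synthesis survives uninhibited, verify the mutant before reading the chase.

4. Convert migration to length in the same way for every lane, and plot median length against time.

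5. Classify the curves. Normal growth ending at a dose-independent plateau points to replacement after dissociation. Immediate shortening that deepens with dose requires repeating the challenge on washed complexes. Longer products require an unwinding assay with T-antigen alone, with and without inactive Pol δ, which somewhat extends unwinding.

The first pattern is expected. Free inactive Pol δ does not force the working enzyme out of a pre-assembled SV40 leading-strand replisome, and individual uninterrupted runs measure longer with either competitor than with none. Gels report total length across pauses, which changes less, so do not equate band size with run length. Likewise, do not calculate exchange from the few seconds that Pol δ–PCNA spends on DNA alone, since with the helicase its stay spans minutes, pauses included.

Report displacement only if the inactive chase arrests growth before the washed reference ends. If growth is normal up to a shared plateau, report entry after the resident polymerase has left.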